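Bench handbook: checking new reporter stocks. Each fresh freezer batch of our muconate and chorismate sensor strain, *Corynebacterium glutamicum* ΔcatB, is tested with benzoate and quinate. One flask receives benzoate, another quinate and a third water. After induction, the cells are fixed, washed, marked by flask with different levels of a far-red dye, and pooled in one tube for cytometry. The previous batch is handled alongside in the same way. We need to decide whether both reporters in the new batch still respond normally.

Compare each induced population with the water control in the usual way.

1. Note when the samples were combined. Living cells that take up both compounds can mislead, because quinate boosts the muconate response to benzoate through a QsuB-dependent effect, despite yielding no muconate and no such signal itself. Here each flask received at most one precursor, and metabolism had stopped before pooling. No interaction control is needed.
2. Gate on single cells, since a clump can join cells from different flasks and appear positive for both reporters.
3. Apply the usual compensation and separate the three populations by their dye level, so that every event is assigned to its treatment.
4. Subtract the water population's mean from the benzoate population's mean in the muconate channel. Do likewise for quinate in the chorismate channel. This removes autofluorescence and basal expression.
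5. Compare both responses with those of the previous batch, which controls for the day's medium, fixation and instrument settings. Accept the new stock if they agree within the normal variation between independent cultures.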